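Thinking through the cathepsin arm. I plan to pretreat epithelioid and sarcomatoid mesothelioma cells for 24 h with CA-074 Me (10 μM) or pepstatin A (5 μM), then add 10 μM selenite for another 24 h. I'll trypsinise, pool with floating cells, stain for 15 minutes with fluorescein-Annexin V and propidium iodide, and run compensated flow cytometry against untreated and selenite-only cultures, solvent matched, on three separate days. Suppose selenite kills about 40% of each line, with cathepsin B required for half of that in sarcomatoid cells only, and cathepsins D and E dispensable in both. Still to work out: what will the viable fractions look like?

Let's start with what we count as viable, which is the fraction negative for both Annexin V and propidium iodide. Because we pool floating and attached cells, we keep most of the dying population, and a cell that merely switches from apoptosis to necrosis won't count as rescued. If selenite kills 40 cells in 100 and half of those deaths need cathepsin B, blocking it gives us 20 back.

Could the inhibitors distort that? CA-074 Me enters cells and is converted to an irreversible inhibitor, so 10 μM should block cathepsin B well, especially if we leave it in during selenite treatment. It can also inhibit cathepsin L, and pepstatin A enters cells slowly. Those points would matter when arguing backwards from the data to a particular enzyme, but here we have stipulated the biology, and they give us little reason to change the prediction. Toxicity from 48 hours of inhibitor would have to kill roughly a quarter of the cells to erase the rescue. That is unlikely at these doses, and inhibitor-only wells would show it.

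Could harvesting mislead us? Trypsinisation can make some healthy cells stain, but gentle handling usually costs only a few percentage points, shared across the groups. We do need to wash out any EDTA and stain in calcium-containing buffer so that Annexin V binds. With that routine handling, the error is small beside a 20-point difference.

So, relative to untreated cultures, we expect epithelioid cells to be about 60% viable with selenite alone, with selenite plus CA-074 Me, and with selenite plus pepstatin A. Sarcomatoid cells should be about 60% viable with selenite alone or with pepstatin A, rising to about 80% with CA-074 Me. If untreated viability is around 95%, the raw figures will be roughly 57% and 76%. The one clear change will be that partial rescue in the sarcomatoid line.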